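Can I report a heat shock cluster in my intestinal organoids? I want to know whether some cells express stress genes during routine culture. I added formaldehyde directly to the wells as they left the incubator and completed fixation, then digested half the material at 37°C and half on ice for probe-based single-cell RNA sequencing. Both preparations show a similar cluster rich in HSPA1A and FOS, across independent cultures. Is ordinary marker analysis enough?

Stress clusters can come from the culture itself or from living cells transcribing new RNA while they are being separated. The second route can operate even on ice, so agreement between warm and cold digests of live tissue leaves the origin open. In that setting, you would add 4-thiouridine during digestion and compare the new RNA with that of an intact labeled sample.

Your organoids, however, were fixed in their wells before either digestion began. Fixed cells cannot transcribe, so neither digest could have induced these genes, and a label added to the digestion buffer would have nothing to mark.

Go ahead with ordinary marker analysis. Filter poor-quality cells and doublets, check for ambient RNA, normalize, and cluster. Compare the cluster with other cells of the same type, using independent cultures as your replicates and accounting for digestion protocol. Keep the stress genes in the matrix, since regressing them out would remove the signal you are asking about. If the markers hold across cultures, report that these cells expressed them at the time of fixation.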